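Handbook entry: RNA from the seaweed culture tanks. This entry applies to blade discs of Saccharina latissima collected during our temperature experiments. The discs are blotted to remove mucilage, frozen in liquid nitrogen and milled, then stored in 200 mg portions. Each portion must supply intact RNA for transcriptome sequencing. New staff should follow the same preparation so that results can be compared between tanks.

Agar-producing reds yield much more RNA with guanidine and columns, despite their polysaccharide. Saccharina is a brown kelp, so our usual CTAB/LiCl procedure is appropriate.

1. Lyse the frozen powder in CTAB buffer, because this copes with the phenolics and alginate that hinder columns.
2. Extract with chloroform, omitting phenol, to remove proteins and pigments.
3. Precipitate with 2 M lithium chloride, which leaves most polysaccharide dissolved.
4. Wash, redissolve and treat with DNase to remove salt and DNA.
5. Verify yield and integrity in triplicate on new material, since season can affect both.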